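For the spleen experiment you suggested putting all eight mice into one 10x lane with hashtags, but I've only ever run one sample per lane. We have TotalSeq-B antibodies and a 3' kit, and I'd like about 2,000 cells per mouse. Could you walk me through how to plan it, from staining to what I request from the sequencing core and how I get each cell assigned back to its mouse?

Stain each mouse separately, pool equally, and aim to recover 20,000 cells, leaving roughly 16,000 singlets. You'll also need 10x's 3' Feature Barcode kit and Dual Index Kit NT Set A.

- Lyse red cells, filter, and Fc block one million cells per mouse for 10 minutes on ice.
- Add a different hashtag to each, starting at 0.25 to 0.5 µg in 100 µL, for 30 minutes on ice. Spin the antibodies first to remove aggregates.
- Wash three times in PBS with 1% BSA, count, and pool at about 1,500 cells/µL. Aim for over 85% viability, sorting live cells if necessary.
- Load about 33,000 cells for v3.1 or 29,000 for GEM-X. With v3.1, expect around 16% doublets, mostly identifiable, or split across two lanes to halve that.
- Tell the core beforehand that it's TotalSeq-B, because cDNA amplification needs the Feature Barcode primers and the cleanup supernatant contains your hashtags.
- Request gene expression and cell surface protein libraries at 25,000 and 1,000 to 2,000 read pairs per cell, respectively, with 28/10/10/90 cycles. About 100 hashtag counts per cell usually suffices.

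Run Cell Ranger with the hashtags listed as Antibody Capture in the feature reference. Run deMULTIplex2 on the raw tag counts, check CLR normalized ridge plots in Seurat, and match singlets to your record of which mouse received each tag. Seurat's HTODemux also works, but deeper tag sequencing can make it mislabel singlets as doublets, though that's less certain for antibody tags. In one lane, expect about 14% called doublets with v3.1 or 7% with GEM-X. If you're far off either way, or many cells are unassigned, compare both callers.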